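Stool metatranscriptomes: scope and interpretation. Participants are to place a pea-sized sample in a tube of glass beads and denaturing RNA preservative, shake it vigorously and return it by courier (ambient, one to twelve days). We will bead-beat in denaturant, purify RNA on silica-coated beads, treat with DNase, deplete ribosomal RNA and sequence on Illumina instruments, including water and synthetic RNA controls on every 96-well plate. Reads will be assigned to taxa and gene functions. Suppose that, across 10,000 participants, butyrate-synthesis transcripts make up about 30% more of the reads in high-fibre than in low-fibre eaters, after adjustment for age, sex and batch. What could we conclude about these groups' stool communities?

My first thought is the journey, because bacterial messenger RNA turns over in minutes and these tubes travel for up to twelve days. In untreated stool, I'd expect the profile to reflect life in the parcel. Here, though, a small sample is shaken with beads into a denaturant, which stops both RNA polymerases and ribonucleases. Slow chemical fragmentation can continue, especially in hot weather, but short-read sequencing tolerates a fair amount of it. To create a 30% difference, the remaining damage would have to affect butyrate transcripts selectively and also track diet. Stool consistency might influence mixing, but I doubt that a dispersed, pea-sized sample leaves room for a bias that large. Comparing short and long shipments would check the storage effect using data already collected.

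Next I wonder about the denominator. A share of reads can rise because something else falls, such as residual ribosomal or human RNA. To explain the whole result, the usable microbial fraction would need to be about 30% higher in one diet group despite common processing and batch adjustment. That seems unlikely, and expressing the result against microbial messenger reads removes the question.

Then I consider what the share represents. It could rise because butyrate producers make up more of the community, because each devotes more transcription to the pathway, or both. Either could plausibly supply the entire difference, and both are real biology. The taxonomic assignments will help show which organisms contribute, although expression per gene copy would need matched DNA.

I would conclude that high-fibre eaters' stool communities really do devote about 30% more of their transcript pool to butyrate synthesis, consistent with fibre supporting butyrate-producing organisms. This is an association in relative expression. It doesn't establish that fibre caused the difference, or that 30% more butyrate is made or absorbed.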